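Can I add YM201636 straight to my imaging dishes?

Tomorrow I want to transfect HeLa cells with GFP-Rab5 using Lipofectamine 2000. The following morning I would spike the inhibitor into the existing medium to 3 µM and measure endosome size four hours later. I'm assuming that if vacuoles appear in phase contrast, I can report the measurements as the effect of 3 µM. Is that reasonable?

Wash the cells first, and don't rely on vacuoles to vouch for the concentration. This inhibitor can precipitate easily with transfection reagents around. The evidence is informal, and residual reagent is the likely culprit without being a demonstrated one. Whatever the cause, solid drug is no longer part of your dissolved 3 µM.

The trouble with your phase-contrast test is how little drug it takes to pass it. HeLa cells show mild APP-GFP accumulation in vacuoles after four hours at 100 nM, which is one thirtieth of what you intend. You could lose the bulk of the inhibitor, see vacuoles anyway, and attach your endosome sizes to the wrong concentration.

Here is a routine that works with transfected HeLa cells. Make your 3 µM solution in a clean tube of fresh medium, using none from the dishes. Take off the old medium and give the cells three or more washes with complete medium, doing the same for the vehicle dishes. Then put on the drug medium. While you are in phase contrast, look for precipitate, and take your measurements from dishes that show none.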